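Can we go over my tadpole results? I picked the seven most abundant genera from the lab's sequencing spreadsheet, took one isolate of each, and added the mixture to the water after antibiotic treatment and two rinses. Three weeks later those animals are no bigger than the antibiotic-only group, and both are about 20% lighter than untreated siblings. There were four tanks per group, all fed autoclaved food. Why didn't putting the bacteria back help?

Most likely the isolates didn't establish, or weren't the useful ones, since abundant genera needn't drive growth and strains differ. Lasting antibiotic toxicity or carryover is also possible.

First, test saved guts for your isolates by qPCR or sequencing. Then repeat, adding a group given fresh gut homogenate from untreated siblings. Allow 48 hours of sterile water changes, then dose around 10⁶ CFU/ml, coat the food too, and redose after water changes. Check colonisation after a week and analyse growth by tank.

If your isolates are absent, improve delivery or use tadpole-derived strains. If they establish but only homogenate restores growth, change the mixture, considering anaerobes. Check too whether the spreadsheet came from RNA, which can misrepresent cell numbers. Basing members and ratios on DNA may help, though that's uncertain in tadpoles, so test it against your current mix. If homogenate also fails, suspect the antibiotics, and shorten treatment or start from surface-sterilised embryos.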